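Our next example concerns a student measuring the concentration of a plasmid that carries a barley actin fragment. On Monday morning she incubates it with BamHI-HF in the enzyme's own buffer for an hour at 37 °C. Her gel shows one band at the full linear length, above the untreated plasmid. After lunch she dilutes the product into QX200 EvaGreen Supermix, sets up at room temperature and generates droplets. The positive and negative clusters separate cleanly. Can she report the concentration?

Yes, she should multiply the instrument's concentration by her dilution factors and report it. You would have reason to hesitate if she had relied on BamHI-HF to cut inside the supermix on the bench. Under those conditions it can leave most of a plasmid supercoiled, and supercoiled templates may amplify poorly and be missed. But look at where her cutting happened. She used the enzyme's own buffer at 37 °C, and her gel showed linear DNA before it ever met the supermix. Further warming or another digestion test would add nothing.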